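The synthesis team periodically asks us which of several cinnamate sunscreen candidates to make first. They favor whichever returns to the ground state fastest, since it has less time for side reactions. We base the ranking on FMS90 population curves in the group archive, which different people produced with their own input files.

1. **Read omax in every input before ranking.** It sets both the least parent-child overlap accepted at spawning and the most overlap with existing functions tolerated after back-propagation, so higher does not mean better converged.
2. **Recompute at 0.5 any candidate run outside 0.4–0.6.** Settings near 0.1 or 0.9 can suppress useful spawns, making a good sunscreen look slow despite excellent energy conservation.
3. **Confirm the order at 0.4 and 0.6, reusing the initial conditions.** The range is empirical. If candidates swap places, inspect spawn counts and rejection reasons before recommending one.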